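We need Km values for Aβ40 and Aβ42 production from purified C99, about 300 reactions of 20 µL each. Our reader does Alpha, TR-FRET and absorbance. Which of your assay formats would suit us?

I'd use AlphaLISA, with separate Aβ40 and Aβ42 assays in 384-well plates. It needs only 2 to 5 µL per well, so each reaction covers both peptides, and its sensitivity helps with Aβ42, usually the minor product. Allow about 800 wells per peptide for duplicates, standards and controls.

TR-FRET is a good alternative if product is plentiful, and is often more precise. ELISA is the fallback if substrate or detergent interferes, although you'll need to dilute to fill the wells.

Before committing all 300 reactions:

1. Choose antibodies specific for the cleaved Aβ C-termini. C99 can still tie up the partner antibody and mimic saturation, so check spike recovery at your highest substrate concentration.
2. Make standards in matching detergent, lipid and C99, and test fivefold to twentyfold sample dilutions. Real low-substrate reactions should dilute proportionally, which checks for aggregation artifacts that synthetic standards miss.
3. Confirm that Aβ42 is measurable at your lowest C99 concentration, against a blank containing 1 to 10 µM L-685,458.
4. Pick an incubation time in the linear range, with under 10% of substrate consumed.

Then run eight to ten C99 concentrations, starting with roughly 0.05 to 5 µM and extending if there is no plateau. Use low-binding plastic, since Aβ42 sticks readily.

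Plan each run straight after purifying the C99. Frozen stock can stay active at saturation yet may give erratic Alpha signals at low substrate, so check it with that dilution test before trusting a Km.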